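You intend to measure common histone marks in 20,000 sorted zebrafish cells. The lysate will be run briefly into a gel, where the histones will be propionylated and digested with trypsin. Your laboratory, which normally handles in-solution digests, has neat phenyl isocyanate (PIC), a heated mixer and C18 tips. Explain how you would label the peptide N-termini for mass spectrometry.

Model answer: The nearest familiar method was developed for a cleaner sample. Such methods may transfer poorly, since substances introduced upstream can interfere with the chemistry. Here the gel may contribute something that depletes PIC, though this remains conjecture. Any peptide left unlabeled would take signal from already small labeled peaks.

The in-solution recipe, 1% PIC for 60 minutes, is known to under-label gel extracts. The working alternative raises both dose and time, so I would not rely on time alone. I would extract with acetonitrile, leaving out formic acid, concentrate below 3 µl, and make up to 9 µl with water. After adding 1 µl of 1 M triethylammonium bicarbonate, I would add 3 µl of fresh 5% (v/v) PIC in acetonitrile in a fume hood, incubate for 90 minutes at 37 °C, then acidify and desalt.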